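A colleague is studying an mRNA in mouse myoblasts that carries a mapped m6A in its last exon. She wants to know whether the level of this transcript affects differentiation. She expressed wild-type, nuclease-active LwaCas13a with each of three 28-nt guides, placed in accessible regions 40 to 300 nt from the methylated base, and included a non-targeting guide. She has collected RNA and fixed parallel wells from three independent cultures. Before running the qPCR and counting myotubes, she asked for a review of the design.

The guide placement is appropriate. Distance from an m6A becomes critical when inactive LwaCas13a carries the ALKBH5 catalytic domain on a short linker. There the aim is to demethylate one base, the enzyme has little reach, and the spacer should cover that base. Her protein is the active nuclease, and her aim is to lower the amount of RNA. Cleavage does not depend on bringing a demethylase to the adenosine, so choosing guides for accessibility and specificity was right. She can finish this as an ordinary knockdown.

1. Confirm from the design records that each spacer is the reverse complement of a unique sequence in the isoform these cells express.

2. Check RNA integrity, treat with DNase, and reverse-transcribe equal amounts. Include reactions without reverse transcriptase.

3. Run qPCR with primers of verified efficiency, preferably spanning the guide's target region, and use reference genes that stay steady during differentiation.

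4. Subtract the reference Ct from the target Ct to obtain ΔCt. Subtract the non-targeting ΔCt from each guide's ΔCt to obtain ΔΔCt. The fraction of RNA remaining is 2^(−ΔΔCt), and knockdown is one minus that fraction. Treat the independent cultures as the replicates.

5. Compare cell numbers and a few unrelated transcripts across conditions, because active Cas13 can sometimes damage bystander RNA and stress cells.

6. Score the fixed wells blind, recording the fraction of nuclei inside myotubes. Look for the same change with at least two guides that lower the RNA. If one appears, rescue with a guide-resistant version of the transcript would strengthen the conclusion.

The result will show whether differentiation depends on the amount of this transcript, which is the question she asked. There is no need to move any guide onto the methylated base or to collect the samples again.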